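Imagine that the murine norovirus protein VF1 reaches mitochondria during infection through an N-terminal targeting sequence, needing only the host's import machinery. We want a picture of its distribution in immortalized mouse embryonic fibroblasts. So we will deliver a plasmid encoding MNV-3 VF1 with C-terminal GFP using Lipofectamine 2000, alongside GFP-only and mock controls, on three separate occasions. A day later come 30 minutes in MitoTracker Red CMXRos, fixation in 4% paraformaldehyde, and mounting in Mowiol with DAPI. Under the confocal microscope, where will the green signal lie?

The green signal will lie in the mitochondria, tracing threads and puncta that overlap MitoTracker Red and sparing the DAPI-stained nucleus. Since import needs only host machinery, VF1 should get there without the rest of the virus.

Could the GFP misdirect it? That would be a real risk if the tag masked the targeting sequence, but we have placed it at the opposite end. The N-terminus remains free to engage the import receptors, and GFP is readily carried along as a passenger. MitoTracker Red CMXRos survives paraformaldehyde fixation, so we can compare the two channels directly. GFP alone should fill the cytoplasm and nucleus, while mock cells show only faint green autofluorescence.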